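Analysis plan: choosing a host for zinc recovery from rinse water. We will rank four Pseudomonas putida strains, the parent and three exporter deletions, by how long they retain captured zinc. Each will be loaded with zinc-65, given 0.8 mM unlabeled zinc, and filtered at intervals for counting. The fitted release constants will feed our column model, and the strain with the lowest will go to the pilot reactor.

Before ranking, we will measure each strain's half-inhibitory zinc concentration for growth (IC50), because the chase is also a dose. Near that value, overload can inhibit cells or dilute internal tracer, making a sensitive mutant look deceptively retentive. We will replace the fixed 0.8 mM with several doses, starting near a tenth of each IC50 while greatly exceeding the tracer, and measure total cellular zinc by ICP-MS before and after. Evidence for this slowdown is limited, so these measurements will decide. Wherever label loss slows while total zinc soars, the model will use a lower dose's constant.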